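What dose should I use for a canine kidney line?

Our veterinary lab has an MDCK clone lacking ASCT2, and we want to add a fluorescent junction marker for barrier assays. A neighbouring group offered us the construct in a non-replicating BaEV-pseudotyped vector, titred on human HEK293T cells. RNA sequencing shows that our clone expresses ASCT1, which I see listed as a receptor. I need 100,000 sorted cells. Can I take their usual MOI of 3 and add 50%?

Best answer: Measure transduction on your clone before committing the stock. The HEK293T titre mostly reflects human ASCT2 and says little about entry through another receptor. Human ASCT1 alone supports strong cell fusion, yet its effective titre with BaEV vectors can be a thousandfold lower or worse. A 50% margin would be useless against such a gap.

That penalty cannot be assumed across species, since mouse ASCT1 works well. I would not guess which one the dog protein resembles, and neither RNA levels nor a fusion assay will tell you.

If you can get the construct with VSV-G, use that and titre it on your cells, since it needs neither transporter. Otherwise, proceed as follows.

1. Expose the exact clone to several doses, such as MOI 0.3, 1, 3 and 10. Run parental MDCK cells alongside it, with HEK293T cells to confirm that the stock is active.
2. Include untransduced cells and, ideally, vector-treated cells lacking both transporters for background. If you spinoculate, spin the controls too, because background can rise.
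3. Once the marker is expressed, collect enough flow cytometry events to count about 100 positives per dose.
4. Subtract the background fraction to obtain f, then calculate relative efficiency as r = −ln(1 − f)/MOI.
5. Choose a dose using f = 1 − exp(−r × MOI), without extrapolating beyond the pilot.
6. Calculate the number to sort as yield ÷ (f × recovery). At 50% recovery, you would need 400,000 cells if f were 0.5, but 200 million if f were 0.001.
7. If the number is beyond your vector supply or sorter booking, change the labelling method or collect a small population and expand it. Check receptor expression again afterwards, because the few cells that admitted vector may differ from the rest.

Those two possible workloads differ five-hundredfold, which makes a small pilot well worth a week.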